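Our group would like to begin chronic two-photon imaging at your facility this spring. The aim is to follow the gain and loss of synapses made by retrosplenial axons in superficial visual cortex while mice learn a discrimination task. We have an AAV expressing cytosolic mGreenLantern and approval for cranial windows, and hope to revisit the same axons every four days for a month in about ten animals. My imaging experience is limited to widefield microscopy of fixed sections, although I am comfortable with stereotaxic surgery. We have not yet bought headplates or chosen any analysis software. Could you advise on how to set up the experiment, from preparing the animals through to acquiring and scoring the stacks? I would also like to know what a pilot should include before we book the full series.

I'd track boutons as your synapse proxy, aiming for sparse labelling. Report bouton turnover, since even large swellings can lack synapses and synapses can lie between swellings. How often is uncertain and may depend on pathway and method, so check your own axons.

- Inject 30 to 50 nl into retrosplenial cortex, fit a 4 mm window over visual cortex and wait four weeks. Check holder compatibility before buying headplates.
- Image layer 1 under light isoflurane at 920 nm, below about 50 mW, with 0.15 µm pixels and 1 µm steps. Relocate fields using blood vessels.
- Score blind in Fiji, calling gains at roughly three times shaft brightness and losses below 1.3 times. Aim for 200 boutons per mouse, including pretraining baselines and untrained controls.

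Pilot three mice at different virus dilutions over three sessions, checking window clarity, bleaching and traceability. Repeat one stack within an hour to measure false turnover, then confirm injection sites histologically. Score both swellings and intervening shafts for synapses, using synaptic markers or ideally correlated electron microscopy.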